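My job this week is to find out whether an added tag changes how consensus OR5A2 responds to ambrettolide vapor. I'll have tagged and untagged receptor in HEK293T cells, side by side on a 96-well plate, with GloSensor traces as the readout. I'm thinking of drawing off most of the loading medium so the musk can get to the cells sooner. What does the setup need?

I should drop the idea of drawing off medium. Going from 50 down to 20 µL would cost me roughly two thirds of my peak. Worse, if I drained the tagged wells a little further than the others, I could end up blaming the tag for my pipetting. Both constructs and their blanks need the same measured 50 µL.

I'll load for two hours at 37 °C in CO2-independent medium with 4% GloSensor reagent. With 50 µL on the cells, I'll seat a 7 mm cotton ball above the liquid and allow 20 minutes for equilibration. Then 150 µL of 100 µM aqueous ambrettolide goes on the cotton, and I'll read every five seconds for an hour.

I also need to know that nothing is dripping. A few wells will get forskolin on their cotton. It isn't volatile, so a response there would mean liquid is getting through and I need to reseat the cotton and repeat. If those stay quiet, I'll subtract each construct's unstimulated trace point by point and compare the peaks.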